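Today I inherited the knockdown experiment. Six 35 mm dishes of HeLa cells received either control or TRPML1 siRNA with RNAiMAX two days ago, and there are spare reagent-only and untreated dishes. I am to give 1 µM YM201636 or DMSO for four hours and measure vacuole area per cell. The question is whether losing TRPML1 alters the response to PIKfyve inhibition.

My first thought is to aspirate and add the drug medium. But those dishes contain RNAiMAX, and YM201636 can precipitate when it meets transfection reagent. Whatever clings on after one aspiration could take some drug out of solution. If that differs among dishes, I might credit the siRNA with what is really a dosing difference. I have no grounds to assume that two days in the incubator solved this, and inspecting the stock tube won't tell me.

So the essential job is washing, three times at minimum, before the drug goes on.

I'll warm 10 mL of complete medium per dish, comfortably above the 8 mL minimum. From that fresh supply I'll make one batch of 1 µM drug and one of matched DMSO, well away from anything used for transfection. For each dish I'll remove the old medium, run in 2 mL of plain complete medium, rock and aspirate, then do that twice more. Handling two dishes at a time should stop them drying. The DMSO and untransfected cells get exactly the same handling. Then I'll add the treatments, note the time and put them back at 37 °C.

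How will I know it worked? Seeing vacuoles isn't enough, because a tenth of my dose already has mild effects in HeLa over four hours. I'll search for crystals just after addition and before taking pictures, comparing against transfected cells in DMSO. I'll also dose the reagent-only and untreated spares from the same tube. Particles, or less vacuolation in the reagent-only cells, would mean rerunning with extra washes before considering more drug.

I should remember that this rests on a bench observation and that three is a working number, with no established optimum. I'll record the wash count with the images. If the knockdown does seem to matter, I'll follow up with apilimod at 30 to 100 nM for four hours.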